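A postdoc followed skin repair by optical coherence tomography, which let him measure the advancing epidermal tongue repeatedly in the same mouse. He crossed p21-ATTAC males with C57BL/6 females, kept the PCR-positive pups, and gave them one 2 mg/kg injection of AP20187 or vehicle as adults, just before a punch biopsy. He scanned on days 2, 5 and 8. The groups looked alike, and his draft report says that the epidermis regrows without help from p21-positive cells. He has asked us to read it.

The draft would dismiss cells that may never have been removed. Every carrier born to a wild-type mother is heterozygous, and a single dose that delays closure in homozygotes can fail with one copy, probably because too little caspase is made. Finer imaging cannot compensate, so the result is inconclusive.

He should intercross his carriers and identify homozygotes with a PCR that distinguishes the inserted from the empty locus. A quarter of pups will qualify, so 16 animals require about 64 births. He should then repeat the same injection, with drug and vehicle groups of both genotypes and drug-treated wild types.

Dosing just before the biopsy was right, because stored mRNA yields p21 protein from about 90 minutes after injury. The scans should move to days 0, 1, 2 and 3, when these cells matter most.

The dosage evidence rests on one line, and other laboratories report mixed outcomes. He should therefore stain extra wounds for p21 protein at 24 hours, scoring dermis apart from epidermis, before interpreting any scan.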